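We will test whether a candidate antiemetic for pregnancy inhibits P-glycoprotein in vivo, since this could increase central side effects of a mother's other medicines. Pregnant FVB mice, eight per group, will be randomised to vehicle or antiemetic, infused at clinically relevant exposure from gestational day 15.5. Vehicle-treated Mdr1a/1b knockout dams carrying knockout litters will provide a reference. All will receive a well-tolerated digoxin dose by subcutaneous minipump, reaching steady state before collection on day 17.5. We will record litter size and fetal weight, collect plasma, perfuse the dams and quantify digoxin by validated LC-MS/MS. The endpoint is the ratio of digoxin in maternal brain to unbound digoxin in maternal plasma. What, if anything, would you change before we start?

The concern is that a mother's other medicines might reach her brain more readily, so the barrier that matters is her own. Digoxin suits that question because P-glycoprotein strongly restricts its entry into the brain, and LC-MS/MS will distinguish the parent drug from its metabolites.

My first worry is that the antiemetic could alter digoxin clearance or protein binding, raising brain levels without touching the barrier. Dividing by unbound plasma concentration at steady state deals with both. Blood left in the cerebral vessels could swamp the small signal in controls, but perfusion deals with that.

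Pregnancy makes me think about the placenta, which also expresses the transporter and has the fetal genotype at that barrier. A fetal measurement would answer a different question, though, and nothing about the maternal endpoint depends on it. Knockout litters may take up more digoxin, and litter sizes will vary, but any effect on the dam's circulating concentration is already captured in the denominator.

Could brain digoxin lag behind plasma? It might, especially when efflux is absent. However, the design specifies steady state, and with matched infusion times any residual lag should mainly shrink the knockout contrast without creating a false inhibitor. Knockouts are also more vulnerable to digoxin's central toxicity, but the dose is described as well tolerated.

That leaves sensitivity. I expect the knockout ratio to be many times the control value, showing that the assay can register lost transport. Eight dams per group should reveal substantial partial inhibition, although a slight effect could escape. Because the antiemetic exposure is clinically relevant, a ratio near control with a reasonably tight confidence interval would be a useful negative, even if a much larger dose could inhibit the pump.

I would run the study as designed. My one check would be to measure unbound antiemetic in the terminal plasma already being collected, so that the result is tied to the exposure achieved. I am fairly confident that this will answer the maternal brain question in mice, and I see no reason to add groups or change the endpoint.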